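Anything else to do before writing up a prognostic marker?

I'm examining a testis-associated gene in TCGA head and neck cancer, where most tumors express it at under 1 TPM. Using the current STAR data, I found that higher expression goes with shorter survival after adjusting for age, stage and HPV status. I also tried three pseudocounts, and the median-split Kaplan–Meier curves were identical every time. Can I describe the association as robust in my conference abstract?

Not yet. Those curves had to be identical, because a pseudocount never changes who ranks above whom. What can change the ranking of a barely expressed gene is the processing of the reads. Two established TCGA pipelines may show a correlation of only around 0.4, with something like a third of patients trading places between "high" and "low."

Add Xena's legacy RSEM data, which come already logged, and retain the patients with a primary tumor in both datasets. See how well your own gene agrees, since the evidence is too thin to predict that. Use rank and linear correlations plus the fraction keeping their high or low label.

Now turn each version into z-scores within those patients and refit both continuous Cox models with matching covariates and strata. Refitting STAR matters, because otherwise a change in patients could masquerade as a pipeline effect.

Your abstract should name both sources and give their agreement and per-SD hazard ratios with intervals. STAR remains your main analysis. Write "robust to the processing tested" if direction and size are close, or "processing-sensitive" if the conclusion changes. Neither amounts to independent replication.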